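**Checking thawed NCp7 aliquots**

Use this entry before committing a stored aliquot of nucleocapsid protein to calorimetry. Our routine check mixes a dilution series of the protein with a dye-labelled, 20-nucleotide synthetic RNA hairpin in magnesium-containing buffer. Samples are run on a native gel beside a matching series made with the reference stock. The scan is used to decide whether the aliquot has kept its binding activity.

1. Read slower bands as bound RNA. Complexes outrun free nucleic acid when NCp7 compacts long, dilute single-stranded DNA circles with magnesium present. This hairpin is tiny and already folded, so conventional scoring applies.
2. Locate free RNA using the protein-free lane, because it defines the unshifted position.
3. Divide retarded signal by total lane signal after background subtraction, which corrects for uneven loading.
4. Accept the aliquot if its binding curve matches the reference within normal repeat variation, because a weakened stock needs more protein to shift the same fraction.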